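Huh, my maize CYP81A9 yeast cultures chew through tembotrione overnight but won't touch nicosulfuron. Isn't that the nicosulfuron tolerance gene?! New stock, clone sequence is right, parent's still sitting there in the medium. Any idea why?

Yes, CYP81A9 is Nsf1, and the tembotrione result shows your enzyme works. Intact yeast can leave nicosulfuron untouched even when their microsomes hydroxylate it, most likely because it isn't reaching the enzyme. It's a polar weak acid that crosses membranes poorly once ionized, and yeast may pump out what does enter.

Test microsomes at 2.5 mg/mL with 1 mM NADPH and 200 µM nicosulfuron (binding is weak) for 20 to 60 minutes at pH 7.5 and 28 °C. Include empty-vector and no-NADPH controls, plus tembotrione to show the prep is active, though that can't validate a nicosulfuron negative. Look for hydroxylated product by LC-MS (m/z 427, positive mode), since slow turnover barely dents the parent peak. Clear product there points to access.

If you need whole cells, try denser suspensions buffered near pH 4.5, or an efflux-deficient strain lacking PDR5, SNQ2 and YOR1, though neither is sure to help. Include a matched empty-vector control, because sulfonylureas hydrolyze in acid.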